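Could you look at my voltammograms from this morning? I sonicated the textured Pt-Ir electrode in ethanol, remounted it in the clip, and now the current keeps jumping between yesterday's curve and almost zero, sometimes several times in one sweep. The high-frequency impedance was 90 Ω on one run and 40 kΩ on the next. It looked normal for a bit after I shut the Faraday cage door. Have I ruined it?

Almost certainly not. A damaged surface wouldn't keep returning to yesterday's curve. This looks like an intermittent connection, most likely at the clip you remounted, and shutting the door probably nudged it into contact.

With the cell off and the lead unplugged, measure from the electrode's bare shank to the lead's plug while wiggling things. You want a steady reading of an ohm or two at most. Clean the jaws, reclamp on dry, untextured metal, and tape the cable down. If it still jumps, swap the clip and lead.

If that connection is sound, check the reference and counter leads, then look for a bubble at the reference tip or a barely immersed electrode. Once you get about 90 Ω and overlapping sweeps while moving the door, rerun this morning's measurements.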